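A patch of Pichia yeast can leave a dark immunostained spot on nitrocellulose without any methanol to induce its secreted protein. In strong secretors, the promoter probably runs at a low level, and hours of accumulation plus amplified staining make that look maximal. A condition labelled "off" can thus read exactly like "on".

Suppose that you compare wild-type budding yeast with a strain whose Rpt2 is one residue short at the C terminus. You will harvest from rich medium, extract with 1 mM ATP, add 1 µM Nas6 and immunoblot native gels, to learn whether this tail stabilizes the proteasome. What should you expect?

Again an unverified off state supplies the comparison, and surviving activity could erase the contrast. The cases share a pattern, though no mechanism:

- Omitting methanol matches shortening the tail.
- Leaky expression matches leftover docking, possibly by the tail's tyrosine.
- The dark spot matches a 26S band that withstands Nas6.

Expect no detectable dissociation, which invites the false conclusion that the tail is dispensable. This outcome must be learned for Rpt2 specifically, because the same deletion does sensitize Rpt3 and Rpt5.

To test Rpt2 with one allele, delete all three residues of its HbYX docking motif. Enough 26S remains, and Nas6 then causes dissociation, though less than for the other tails. Use 0, 0.1 and 1 µM, increasing to 10 µM if necessary, and require both fewer doubly capped particles and more free regulatory particle than in untreated extract.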